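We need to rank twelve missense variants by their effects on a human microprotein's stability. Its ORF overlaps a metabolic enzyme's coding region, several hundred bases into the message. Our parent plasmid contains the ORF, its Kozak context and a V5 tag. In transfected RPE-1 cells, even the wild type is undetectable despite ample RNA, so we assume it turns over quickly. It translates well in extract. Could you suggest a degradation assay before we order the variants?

Hold the order until you have a parent construct that demonstrably makes protein in cells. A blank lane cannot distinguish fast degradation from a start codon that ribosomes skip. Internal ORFs can depend on native sequence far upstream, even when that sequence brings competing AUGs.

First, rebuild the wild type with everything from its transcript's 5′ end. Make a second copy with the upstream AUGs disabled, which may give more protein. Compare both with your existing plasmid by immunoblot and RNA measurement in RPE-1 cells, leaving the 3′ sequences unchanged. The precedent is slim, so this pilot is your test of whether the leader matters.

Keep plasmid delivery throughout. Transfected mRNA may understate the improvement, and extract may rank the designs backward.

Next, confirm that mutating the microprotein's start removes the band. Put all twelve variants into the best verified backbone and run cycloheximide chases, normalizing each to its own time zero and ranking by half-life. If every design stays blank, investigate degradation and small-protein blotting conditions before ordering.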